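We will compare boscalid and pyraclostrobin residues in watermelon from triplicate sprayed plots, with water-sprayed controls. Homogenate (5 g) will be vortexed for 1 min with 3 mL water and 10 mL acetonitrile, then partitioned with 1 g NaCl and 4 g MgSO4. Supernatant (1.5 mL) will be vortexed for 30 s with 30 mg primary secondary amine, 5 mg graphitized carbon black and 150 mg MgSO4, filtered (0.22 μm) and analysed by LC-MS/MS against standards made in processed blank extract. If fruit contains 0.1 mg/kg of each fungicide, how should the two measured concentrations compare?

Consider what each molecule meets on its way to the detector. In the homogenate, both are neutral, moderately lipophilic compounds in mildly acidic, watery pulp, where neither degrades appreciably during brief handling. A minute in acetonitrile dissolves them, and the salts drive both strongly into the organic layer. Both tolerate the brief warming as magnesium sulfate hydrates. In the cleanup tube, primary secondary amine captures acids and sugars but has little hold on either fungicide.

Their best chance to part company comes during the 30 seconds with graphitized carbon. It binds flat aromatic molecules, and watermelon supplies relatively little pigment to compete for its surface. Standards added to already processed blank extract never meet the carbon, so any loss here would go uncorrected. However, boscalid has a twisted biphenyl, and pyraclostrobin, despite its fairly flat chlorophenylpyrazole portion, is flexible and carries a bulky carbamate group. Neither should bind like a rigid, planar compound such as thiabendazole. The dose is also light, about 3.3 mg/mL. To distort your comparison, the carbon would need to remove roughly a fifth more of one than the other, whereas my rough expectation is a loss of a few percent to a tenth.

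Both then stay dissolved in acetonitrile through the filter and the wait in the vial. In the ion source they may experience different suppression, but each has its own standards in the same matrix, which largely cancels that difference.

The two measured concentrations should therefore be about equal, each close to 0.1 mg/kg, with neither detected in the water-sprayed controls. That corresponds to about 0.05 mg/L of each in the acetonitrile extract. Your usual blank homogenate spiked before extraction will show any small recovery difference, and the method can stand as written.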